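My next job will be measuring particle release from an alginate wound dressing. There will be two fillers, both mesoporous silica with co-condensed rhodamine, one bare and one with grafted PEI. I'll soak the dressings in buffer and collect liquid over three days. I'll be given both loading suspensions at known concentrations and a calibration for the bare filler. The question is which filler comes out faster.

Using that calibration twice assumes that the fillers are equally bright. Coatings can break that assumption: adsorbed PEG-PEI dims FITC-silica some 5 to 20 times in HEPES at pH 7.2. Whether rhodamine with grafted PEI behaves similarly is unsettled, but a dimmer filler would look like a slowly released one, so I'll calibrate each separately.

I'll begin by comparing their brightness at equal particle concentration, using rhodamine settings. Then I'll serially dilute each loading suspension in liquid from a particle-free dressing soak. That liquid will also serve as the blank. Samples and standards will get identical handling, and I'll read them together.

For each sample, concentration is (signal − blank)/slope, with the slope from that filler's own series. This accounts for whatever brightness each filler has, with no need to import a correction factor.

I'll multiply by the soak volume, add back what earlier sampling removed, and divide by the amount loaded. Then I'll compare the two release curves.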